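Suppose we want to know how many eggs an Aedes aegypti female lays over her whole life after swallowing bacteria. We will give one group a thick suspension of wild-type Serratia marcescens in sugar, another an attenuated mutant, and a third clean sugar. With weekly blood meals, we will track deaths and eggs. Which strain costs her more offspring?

Only living females lay eggs, so think about survival first. On such dense suspensions, these mosquitoes last longer if they have water to drink separately, and some strains allow a far bigger gain than others. Your egg comparison could inherit that dependence. Notice, too, that a wet egg-laying cup is something to drink from.

So we will house all three groups both with and without a water wick, and offer egg cups for the same brief periods throughout. Then we will divide total eggs by starting females and present the strain comparison separately for each arrangement.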